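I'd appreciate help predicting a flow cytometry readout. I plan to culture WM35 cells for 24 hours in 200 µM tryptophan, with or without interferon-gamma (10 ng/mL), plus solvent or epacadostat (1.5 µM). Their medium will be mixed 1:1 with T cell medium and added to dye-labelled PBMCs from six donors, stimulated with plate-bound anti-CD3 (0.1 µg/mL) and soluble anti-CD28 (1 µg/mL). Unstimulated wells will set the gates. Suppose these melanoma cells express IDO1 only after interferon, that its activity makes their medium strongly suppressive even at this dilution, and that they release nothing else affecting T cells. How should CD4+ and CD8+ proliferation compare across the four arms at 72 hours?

The prediction depends first on whether epacadostat shuts down IDO1 during conditioning. Its cellular potency is roughly in the tens of nanomolar, so 1.5 µM is a large excess. Tryptophan at 200 µM can compete with it, but is unlikely to erase that margin. Since the drug is present as the enzyme is induced, little tryptophan should be consumed and little kynurenine should accumulate. Fresh T cell medium will restore some tryptophan in the uninhibited arm, but your premise already says that suppression survives this dilution.

The other consideration is that the additives travel with the medium, giving the PBMCs up to 5 ng/mL interferon-gamma and 0.75 µM epacadostat. Interferon could induce IDO1 and PD-L1 in monocytes, while epacadostat could inhibit that monocyte IDO1. To change the ranking, these effects would have to rival the strong suppression from the melanoma medium. That is unlikely, because stimulated PBMCs make their own interferon-gamma in every arm. Carryover may cause modest differences, and your epacadostat-only arm will show any effect of the drug itself.

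I would therefore expect three arms with similar, substantial proliferation and one clearly suppressed arm. Without interferon, solvent and epacadostat should look about the same, because the melanoma cells have no IDO1 to inhibit. Interferon plus solvent should give the lowest proliferation, with more undivided, dye-bright cells and fewer division peaks. Interferon plus epacadostat should restore proliferation to near the levels without interferon. Both CD4+ and CD8+ cells should follow this pattern at 72 hours, although the information given doesn't establish which subset will be suppressed more. Absolute responses will probably vary between donors at this low anti-CD3 dose, but the ranking should hold within each.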